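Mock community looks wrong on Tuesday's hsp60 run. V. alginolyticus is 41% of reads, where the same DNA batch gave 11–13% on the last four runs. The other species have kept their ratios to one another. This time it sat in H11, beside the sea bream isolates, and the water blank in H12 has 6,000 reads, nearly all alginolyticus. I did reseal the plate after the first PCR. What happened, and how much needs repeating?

Almost certainly, V. alginolyticus from the sea bream wells got into H11 and H12, most likely as amplicon when you lifted and replaced the seal. The blank contains the same species, and the unchanged ratios among the others fit a single addition. Going from 12% to 41% means about a third of the mock's reads are foreign. Carryover while loading template or during cleanup is the next possibility. Index misassignment is less likely, unless those wells share an index with the isolates.

Compare the exact sequence variants first. If the blank and the mock's excess match a sea bream isolate, you have your source, provided the mock's own strain differs. Then map that variant across the plate. A patch around the isolates suggests splashing, a trail in pipetting order suggests carryover, and a pattern following shared indexes calls for unique dual indexes.

At minimum, repeat the mock, the blank, wells bordering the isolates, and any community sample containing that variant. If it appears in distant wells, or you can't distinguish it from genuine alginolyticus, repeat every community sample on the plate. Samples without it can stand, as can isolate identifications with strong amplification and one overwhelmingly dominant sequence. Redo any weak or mixed isolates. The previous four runs are unaffected. Don't subtract the blank's 6,000 reads, because each well received a different dose and contaminants amplify freely in a blank.

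Restart from the extracted DNA, since the first PCR products are suspect. Use fresh water and an untouched mock aliquot if you have one, and run Tuesday's aliquot alongside. If only Tuesday's is still high, the tube itself was contaminated and should go. You want the mock back near 11–13% and essentially empty blanks.

On the repeat, cool the plate and spin it for a minute before peeling, and use a new seal every time. Put the isolates on their own plate, or Sanger sequence them if you only need identifications.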